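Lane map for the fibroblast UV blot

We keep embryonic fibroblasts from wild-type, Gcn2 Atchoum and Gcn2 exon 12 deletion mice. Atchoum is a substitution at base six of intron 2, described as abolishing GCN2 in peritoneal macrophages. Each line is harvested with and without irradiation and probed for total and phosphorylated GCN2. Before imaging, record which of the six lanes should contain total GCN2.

The usual practice is to copy the macrophage result and mark both Atchoum lanes empty, but that blank does not carry over to fibroblasts. The coding exons are intact, and a weakened donor can still yield protein.

1. Predict total GCN2 in both wild-type lanes and both Atchoum lanes, where it may be fainter. Only the deletion pair should be empty.
2. Give the treated dishes 50 mJ/cm² of UV and 30 minutes of recovery. Lyse directly in denaturing buffer to preserve phosphorylation.
3. Run all six samples together, because the deletion identifies the specific band. A band shared by every genotype suggests cross-reactivity.
4. Use duplicate membranes for the two antibodies. Missing phosphorylation does not prove missing protein, and peroxide quenching leaves bound antibody that may obstruct a second probe.
5. Divide the loading-normalized Atchoum signal by the wild-type value to estimate what remains, since that amount is not established.
6. Choose the deletion whenever GCN2 must be absent, because the Atchoum protein may or may not be functional.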